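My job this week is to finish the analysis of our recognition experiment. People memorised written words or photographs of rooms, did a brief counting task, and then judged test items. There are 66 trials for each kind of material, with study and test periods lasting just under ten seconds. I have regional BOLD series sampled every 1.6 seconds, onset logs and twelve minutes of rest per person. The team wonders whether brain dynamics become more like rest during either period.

The Hurst exponent H would capture persistence, but each period supplies only six volumes. I will have to splice trials, and that decides my baseline. Spliced task data generally score higher than the unbroken run, perhaps by two or three tenths, and land close to segmented rest. If I set them beside whole-run values, I could announce a shift towards rest that I had manufactured myself.

So I will take six volumes from every study onset and every test onset, keeping trial order and separating words from rooms. That makes four series of 396 points per region. The fifth will be 66 six-volume chunks of rest in shuffled order.

All five then go through detrended fluctuation analysis. I remove the mean, take the running sum, subtract a quadratic within each window of length s, and calculate the root mean square of what remains, F(s). I average those curves over sessions, keeping regions and conditions apart. H is the gradient of log F on log s, and I need one band of small scales where all the compared curves are straight.

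My contrasts are study against test, words against rooms, and each against chunked rest. I will map them by region, since visual and sensorimotor areas could behave quite differently while the overall mean barely moves.

To check the code, I will scramble single volumes and expect about 0.5. Scrambled chunks may well stay high. The spectral exponent should be near 2H − 1, unless nonstationarity distorts it.

The reason for the increase is unsettled, and heavily engaged regions may not show it, so I will measure it here. I will also try two unvalidated controls: fitting unbroken runs on my chosen scales to isolate the range effect, and cutting rest by the onset logs to preserve order and gaps.

My report will call H a relative measure of short-scale structure. Counting may leak into the segments, and I cannot claim long-range memory within either period.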